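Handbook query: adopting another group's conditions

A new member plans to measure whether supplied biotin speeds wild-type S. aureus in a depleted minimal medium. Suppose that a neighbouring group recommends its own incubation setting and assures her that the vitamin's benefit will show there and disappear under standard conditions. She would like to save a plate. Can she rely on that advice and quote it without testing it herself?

No, she needs to check, because labs do not all see the same thing.

1. Start at 30°C. For JE2 in biotin-depleted Tris minimal succinate medium, 4 nM biotin makes doubling time about a third shorter there, while 37°C reveals no advantage.
2. Keep the 37°C plate, since her strain and medium might respond at that temperature too.
3. Seed triplicates at 0 and 4 nM on both plates from one washed, dilute culture, so that the comparisons are fair.
4. Compare doubling times, and adopt the temperature that shows her the clearer benefit.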